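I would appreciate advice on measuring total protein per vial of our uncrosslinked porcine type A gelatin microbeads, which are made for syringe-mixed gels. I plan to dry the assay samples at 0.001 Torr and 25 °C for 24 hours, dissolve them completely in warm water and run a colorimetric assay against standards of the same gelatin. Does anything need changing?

Your signal comes from dissolved protein reacting with the assay reagent. Drying history matters when intact beads are syringe-mixed and tested for stiffness straight away, because high vacuum slows their wetting severalfold and delays gelation. That work calls for air drying or an hour's soak. Your samples, however, will be fully dissolved in warm water, and slower wetting does not alter how much protein they contain. Go ahead with vacuum drying, dilute the solutions into the range of your standards, and run the assay as planned.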